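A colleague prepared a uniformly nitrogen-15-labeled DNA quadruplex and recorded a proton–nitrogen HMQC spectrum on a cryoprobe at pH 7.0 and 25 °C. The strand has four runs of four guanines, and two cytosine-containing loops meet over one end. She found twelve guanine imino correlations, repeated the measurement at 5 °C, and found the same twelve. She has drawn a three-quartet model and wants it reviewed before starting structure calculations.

The model is premature. Those loop cytosines could pair and stack on an outer quartet. Pairing raises their pKa, and exchange between protonated and neutral pairs can erase all four neighboring imino signals near pH 7. Nitrogen editing separates overlapping peaks, but cannot recover protons broadened into the baseline. The cold spectrum settles little, because loop motion can persist even below freezing.

She should titrate the already folded sample, recording at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. She must not reanneal, which could change the conformer mixture. At each point, aromatic signals should confirm the same fold and conformer ratios.

She should then count where imino intensity is fullest, probably below pH 6, using a quantitative, nitrogen-decoupled proton spectrum. The number of quartets is A/(4a), where A is one conformer's total Hoogsteen imino area and a is its average resolved one-proton area. Cyclic H1–H8 NOEs should confirm each quartet.

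Evidence for this effect is narrow and its mechanism is inferred, so three may still prove correct.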